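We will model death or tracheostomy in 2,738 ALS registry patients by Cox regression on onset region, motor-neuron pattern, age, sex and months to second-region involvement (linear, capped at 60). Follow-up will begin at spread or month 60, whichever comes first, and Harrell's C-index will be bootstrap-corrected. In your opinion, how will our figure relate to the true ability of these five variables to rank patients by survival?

Let's ask what C responds to. It counts how often, among comparable pairs, the patient with the higher risk score reaches death or tracheostomy first. Could we get that signal with no prognostic information at all? If we counted survival from onset, we could, because spread at month 40 guarantees 40 months alive. Here our clock starts at spread or month 60, when the capped predictor is already known, so that guaranteed time contributes nothing. If the five variables were unrelated to remaining survival, our corrected C would be about 0.5.

Now consider the straight line for propagation time. The difference between months 2 and 8 may matter more than that between months 50 and 56, and a linear term would miss this. But C depends only on order. If later spread generally means lower hazard, a line preserves the ordering on that variable, and loses only through its weighting against age and the others, mostly swapping patients whose risks are already close. A large loss would need a U-shape or a very sharp threshold, and we have little reason to expect either. A rough allowance is a few thousandths to 0.01 or so, which a spline fit could check.

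Fitted noise pushes the other way, but with a modest number of coefficients and thousands of patients in a disease where most reach the endpoint, optimism should be only a few thousandths. The bootstrap will remove most of that.

So we should expect our figure to be close to the variables' true ranking ability, within roughly 0.01 to 0.02 including sampling error, and perhaps marginally low because of the simple model form. It describes survival from spread or month 60 among patients who reach that point alive and without tracheostomy, and we should report it that way.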